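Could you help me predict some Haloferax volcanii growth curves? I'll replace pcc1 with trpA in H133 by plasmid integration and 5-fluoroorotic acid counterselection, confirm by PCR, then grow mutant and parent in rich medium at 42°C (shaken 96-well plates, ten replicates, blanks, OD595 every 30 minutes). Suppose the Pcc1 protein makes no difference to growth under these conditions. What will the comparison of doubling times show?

Integration followed by counterselection removes the plasmid and its pyrE2 gene, so the finished mutant differs from H133 by lacking pcc1 and carrying trpA. Rich medium supplies tryptophan, so the marker should give little or no advantage. Both strains remain ΔhdrB and need the usual thymidine supplement.

Could construction itself change growth? That would take a chance mutation with a measurable effect, or a cassette that disturbs a neighbouring gene enough to limit growth. A few rounds of colony purification rarely fix such a mutation, and if losing Pcc1 costs nothing, there is no selection for suppressors. Effects on neighbours depend on the locus, but replacing just the coding sequence leaves those genes intact, and nothing you describe points to trouble.

I would expect overlapping curves and doubling times that agree within experimental scatter. Both should be roughly three to five hours, depending on aeration, with a mutant-to-parent ratio near 1. Fit the blank-subtracted exponential phase of each well, and expect any gap to be a few percent at most.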